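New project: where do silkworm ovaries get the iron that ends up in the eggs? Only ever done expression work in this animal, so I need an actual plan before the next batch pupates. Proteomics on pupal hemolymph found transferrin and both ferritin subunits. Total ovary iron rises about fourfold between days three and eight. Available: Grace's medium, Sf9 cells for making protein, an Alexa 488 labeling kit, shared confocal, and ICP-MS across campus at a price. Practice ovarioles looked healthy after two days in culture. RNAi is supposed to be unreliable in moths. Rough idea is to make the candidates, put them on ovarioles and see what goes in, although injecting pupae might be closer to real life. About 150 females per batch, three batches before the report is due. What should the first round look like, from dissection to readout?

I'd use cultured ovarioles, but load the candidates with iron-57 and measure delivery by ICP-MS. Alexa only follows protein, and transferrin could unload its iron and leave.

Order the isotope now and express secreted, tagged transferrin and ferritin, coexpressing both subunits. Load iron-stripped transferrin using ferric NTA plus bicarbonate, and ferritin using ferrous iron. Remove free iron by gel filtration and measure loading. If expression lags, purify ferritin from hemolymph.

Dissect about 40 females on day five in cold saline, clearing off fat body. Split each animal's ovarioles among transferrin, ferritin, iron-57 citrate and no addition, making five independent pools. Start at 2 µM iron-57 in serum-free Grace's for 24 hours at 25°C, with matched sets on ice for surface binding. Wash with EDTA saline, digest in trace-metal nitric acid, and measure excess iron-57 per ovariole. Have the facility test two samples before paying for all forty.

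Use another ten females for confocal with Alexa-labeled proteins. Iron and protein together in oocytes would suggest whole-carrier uptake. Iron gain without fluorescence suggests unloading for transferrin but is inconclusive for ferritin. A cage holds thousands of iron atoms to transferrin's one or two, so it can deliver plenty with undetectably little dye. Calculate dyes per iron atom for each before imaging. Tags might also hinder uptake, so try untagged hemolymph ferritin if yours delivers nothing. Measure follicle-stripped oocytes to confirm the iron gets inside.

In batch two, inject the loaded carriers into pupae and measure laid eggs. Keep batch three for repeats and competition with unlabeled carrier, and skip RNAi.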